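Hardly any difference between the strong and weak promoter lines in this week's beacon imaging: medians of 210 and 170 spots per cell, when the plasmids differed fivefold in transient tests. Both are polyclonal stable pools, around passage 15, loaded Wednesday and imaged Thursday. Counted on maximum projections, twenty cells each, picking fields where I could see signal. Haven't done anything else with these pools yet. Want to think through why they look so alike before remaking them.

My first suspect is the measurement, so I shouldn't remake anything yet. The possibilities, likeliest first, are these:

1. I've compressed the difference. Picking fields with signal favors the weak pool's best cells, while around 200 spots, overlap in projections can undercount the strong pool. I should choose fields on a nuclear stain, count in 3D in about 100 cells per pool, and include the zeros. Reanalyzing my existing stacks is a free first check.
2. The pools really have converged. Selection favors integrations that express enough to survive, strong promoters can silence by passage 15, and transient ratios often don't carry over. Earlier-passage vials, if I have them, would test for drift.
3. Next-day spots don't track transcripts. Overnight, degraded or trapped beacon could add similar background to both pools, while many real transcripts go undetected. I need loaded parental cells, and imaging at two to four hours. Probe could also be limiting, which a titration would show. I should use the lowest dose at which counts plateau, because in some lines, 2′-O-methyl beacons against 3′ UTR repeats can raise the target mRNA overnight when electroporated above roughly 1 µM. RT-qPCR on loaded and mock-loaded cells would check that.

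The quickest way to separate these is RT-qPCR on both unloaded pools, with no-RT controls because the transgene is integrated. A difference near fivefold means I fix the imaging, using single-molecule FISH as a cross-check. Similar levels mean the pools really are alike.

Only then would I rebuild, ideally with single-copy integration at one defined site, so that the promoter is the only variable.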